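Dear student,

A hurried anatomist would credit every glowing branch in a fly brain to the target neurons, since the repressor GAL80 was supposed to darken the others. Yet whole groups can stay lit, probably because the balance of repressor and activator differs between cells. A repressor that works in one setting may fail in the next, which brings me to your plan.

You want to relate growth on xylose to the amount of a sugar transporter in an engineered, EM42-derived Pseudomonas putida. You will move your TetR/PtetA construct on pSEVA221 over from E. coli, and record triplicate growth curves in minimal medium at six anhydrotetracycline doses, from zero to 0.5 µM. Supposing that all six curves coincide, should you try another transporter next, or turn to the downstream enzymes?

Both choices assume that the bottom of your series is silent because it was designed to be. Wherever silencing fails, the baseline already contains the effect being sought. Your zero-dose cells may be like those neurons that stay lit, making transporter all along. You would then discard a useful protein because six cultures with the same amount of it grew alike.

The flies only suggest where to look. What is known here is that this cassette can lose virtually all regulation in this strain, despite its low copy number. Nobody knows why, and experience varies between labs, with other Tet designs inducing well.

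So first swap GFP into the same cassette and backbone. Measure both species by cytometry at zero, one and two hours, with no inducer and with 0.5 µM, alongside empty-vector cells. Resume titrating only if the induced and uninduced peaks separate. If they are bright and superimposed, change or retune the regulator, and judge the transporter against empty vector before giving up on it.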